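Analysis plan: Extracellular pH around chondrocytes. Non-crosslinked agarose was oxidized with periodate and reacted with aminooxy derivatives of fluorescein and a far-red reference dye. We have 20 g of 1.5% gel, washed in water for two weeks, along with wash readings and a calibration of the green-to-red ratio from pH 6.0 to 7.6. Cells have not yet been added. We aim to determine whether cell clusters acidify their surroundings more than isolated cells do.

The customary step would be to accept the gel once its washes stop fluorescing. However, agarose releases unreacted dye so slowly that something like half the signal may still be mobile at this stage. That dye could redistribute, distort local ratios and affect the cells. We will therefore purify the polymer and test the gel itself before analyzing any maps.

Our gel contains 300 mg of dry agarose. Working away from light with solvent-resistant filters, we will proceed as follows.

1. We will drain it and rinse with 200 mL water, 300 mL acetone and 10 mL DMSO.
2. We will dissolve it completely in 40 mL DMSO, allowing about 90 minutes, then add acetone until no further dense solid forms.
3. We will filter, rinse with 200 mL acetone and soak the solid overnight in 400 mL acetone.
4. We will filter again, rinse with 100 mL water and 200 mL acetone, air-dry for two days and store sealed at 4 °C.

Acceptance will depend on fluorescence recovery after photobleaching. We will cast a 1.5% gel from boiling water, cover it with water and focus a confocal microscope about 100 µm above the glass. After baseline imaging, we will bleach several 10 µm spots per dye and follow each for 500 seconds, extending one run to 1–2 hours.

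The mobile fraction is the plateau of R(t) = [I(t) − I₀]/[Ipre − I₀], where Ipre and I₀ are the intensities just before and after bleaching. It must be indistinguishable from zero in both channels, while a reserved sliver of water-washed gel should recover. Recovery or resistance to bleaching will trigger another dissolution, precipitation and soak. Evidence for this cleanup is limited, and the separate roles of the solvents are unknown, so we will omit neither.

We will then recalibrate the accepted material and compare pH profiles around clusters and single cells.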